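Does a protocol that suits several strains suit their relatives? Mild acid releases lipid A from the surface molecules of many bacteria, yet can leave one strain's material largely intact, possibly because its sugars differ. The low yield then reflects the treatment. Even close relatives can have different working ranges, and a single setting undersells those outside it.

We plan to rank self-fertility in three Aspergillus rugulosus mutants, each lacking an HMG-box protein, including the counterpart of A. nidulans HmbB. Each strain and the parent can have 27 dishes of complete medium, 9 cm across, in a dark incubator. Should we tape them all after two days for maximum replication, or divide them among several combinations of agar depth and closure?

The first design assumes that different genotypes perform best in the same environment. Sealing stands where the acid treatment stood, and any mutant that it suits poorly will drop down the ranking, perhaps being labelled sterile. A fertile parent cannot exclude this.

The remedies differ, though. Resistant bacterial material yields to stronger acid, whereas stronger oxygen restriction does not always improve fruiting. In A. nidulans, hmbB deletions give minute, nearly barren cleistothecia on both taped and ordinary unsealed plates. Some reach normal size on deep, unsealed agar, which probably restricts oxygen moderately. Deletions of hmbA instead need sealing to distribute their cleistothecia normally.

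These are grounds for suspicion in A. rugulosus, and the second design provides the test. Give each strain nine taped plates, nine ordinary unsealed plates and nine unsealed plates containing 40–45 mL. Harvest three of each at two, four and six weeks, scoring the perimeter separately, since that is where large hmbB cleistothecia arise. Measure viability as well as spore number, because the first may fall as the second rises, and report the ranking under each condition.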